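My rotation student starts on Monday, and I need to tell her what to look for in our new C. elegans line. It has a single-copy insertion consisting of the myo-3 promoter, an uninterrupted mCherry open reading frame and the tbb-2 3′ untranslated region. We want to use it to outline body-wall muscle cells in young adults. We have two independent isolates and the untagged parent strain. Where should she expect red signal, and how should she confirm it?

She should expect the established myo-3 pattern, chiefly the four bands of body-wall muscle, along with the vulval muscles and a few other nonpharyngeal muscles.

A promoter can be an incomplete guide when it drives a worm gene with its native introns. Those may contain enhancers, and intronic GATA-factor sites are a suspected reason why some germline constructs also light up the intestine. Your coding region is uninterrupted mCherry, so that concern does not arise. She has no introns to search and no reason to build a comparison construct.

Have her do the ordinary validation. She should mount young adults from both isolates and the parent strain, choose an exposure that leaves muscle unsaturated, and photograph whole animals at the same settings. One longer exposure will cover dim tissues, since promoters and insertion sites can occasionally cause stray expression. Gut fluorescence that stays within the parent strain's range is background. If both isolates show the expected muscles, she can freeze stocks and start outlining cells.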